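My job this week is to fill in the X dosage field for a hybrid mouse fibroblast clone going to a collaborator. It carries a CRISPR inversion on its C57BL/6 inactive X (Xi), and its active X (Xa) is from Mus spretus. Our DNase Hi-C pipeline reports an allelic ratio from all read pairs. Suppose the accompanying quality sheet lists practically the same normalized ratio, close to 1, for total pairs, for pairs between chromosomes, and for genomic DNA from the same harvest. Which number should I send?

An edited Xi in a DNase Hi-C library would normally make me careful. Pairs within a chromosome tend to raise the apparent Xi abundance in such fibroblasts by about 10–20%, and an edited clone can be affected more than its parent. That is the reason for normally estimating dosage from pairs between chromosomes.

Here the sheet already answers the concern. Inflation would lift the total-pair value above both of the others. All three agree, and the DNA comes from the same cells, so this library has nothing appreciable to remove.

I can keep the pipeline's usual calculation on filtered, deduplicated pairs: divide the C57BL/6-to-spretus count ratio on the X by the same ratio across the genome. I will glance over the individual autosomes as always, in case one has shifted the baseline. Subtracting an assumed bias would only create a false Xi deficit.

I will send the all-pairs ratio, mention the two matching values, and describe the Xi and Xa as balanced.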